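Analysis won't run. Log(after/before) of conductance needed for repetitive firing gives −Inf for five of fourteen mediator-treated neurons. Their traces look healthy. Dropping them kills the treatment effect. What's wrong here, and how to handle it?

Those five are probably your strongest responders in proportional terms. A log ratio of −Inf means the after value is zero, so they presumably fired repetitively with no added conductance, which mediators can cause. Dropping them biases the result towards no effect.

Check their traces at zero conductance. If they fire repetitively at rheobase from the same starting potential, with stable access and leak, keep them. If the zero stands for a missing measurement or a failed threshold search, correct it from the traces. Use the same checks on controls.

For genuine zeros:

- I'd analyse after minus before, in nS or nS/pF, comparing treated and control cells with animal accounted for. Zero is then usable, although it understates the shift in cells that hit the floor. Include baseline as a covariate, since cells that start near their tipping point, as small DRG neurons often do, have little room to fall.
- If proportional change matters more, use after/before without the log and a rank or permutation test, with those five tied at zero.
- If you need the log scale, use a censored model with those thresholds entered as below your smallest nonzero step.

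Avoid adding a small constant, because your choice would determine the effect size. Plot every pair, report that five of fourteen reached zero alongside the control count, and state why you changed the analysis.

Next time, record a stretch without added conductance before each search and use finer steps near zero. If your dynamic clamp allows it, extend into negative conductance to measure how much stops the firing.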